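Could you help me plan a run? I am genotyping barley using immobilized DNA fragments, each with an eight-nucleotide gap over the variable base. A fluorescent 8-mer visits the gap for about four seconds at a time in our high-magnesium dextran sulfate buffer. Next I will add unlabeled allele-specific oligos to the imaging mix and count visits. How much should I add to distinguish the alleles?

Time the visits as well as counting them. Besides occupying empty gaps, a complementary oligo can markedly shorten probe dwells, even without a toehold. Titrate matched and single-mismatch oligos separately at zero and 100–600 nM. At each concentration, refit dwell time and measure event frequency and localizations per molecule. Expect dwell and total binding to fall together, with much weaker suppression by the mismatch. Choose the concentration that best separates the alleles by localizations. Results differ between laboratories, so confirm the shortening on barley of known genotype first.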